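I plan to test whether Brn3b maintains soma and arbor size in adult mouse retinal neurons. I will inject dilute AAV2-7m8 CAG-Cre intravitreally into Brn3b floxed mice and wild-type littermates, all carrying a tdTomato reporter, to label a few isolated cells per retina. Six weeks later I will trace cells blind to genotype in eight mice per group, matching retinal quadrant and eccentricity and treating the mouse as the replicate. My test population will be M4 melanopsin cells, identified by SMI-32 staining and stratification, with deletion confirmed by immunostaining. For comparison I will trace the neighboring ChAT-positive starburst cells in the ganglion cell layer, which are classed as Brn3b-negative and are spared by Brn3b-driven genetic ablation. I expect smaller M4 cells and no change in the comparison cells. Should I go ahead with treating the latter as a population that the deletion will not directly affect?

A direct effect requires the starburst cells to be using Brn3b when Cre arrives. CAG-Cre will recombine the locus in them too, but deleting a silent gene should do nothing. Any transient expression in their precursors is irrelevant to an injection in adults.

Could the ChAT-positive cells in the ganglion cell layer hide a Brn3b-expressing subset? Sparing after ablation would be weak evidence alone, since a lost minority might go unnoticed among the remaining cells. But ChAT in this layer marks a well-defined type, the displaced ON starburst amacrine cell, while retinal Brn3b is a ganglion cell factor. Identity, expression and ablation all agree. My tracings will also show the radial arbor and lack of an axon, so I am unlikely to include a ganglion cell by mistake.

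Indirect effects through altered ganglion cells are possible in principle, but with only a few cells transduced, each starburst cell should retain almost entirely normal partners. Virus, Cre and tdTomato are shared with the wild-type littermates, and matching location handles regional size differences.

The selection risk really lies with the M4 cells. I will recognize them partly by SMI-32, and neurofilament content could fall as a cell shrinks after losing Brn3b. The most affected cells might then fail my criterion, or die within six weeks, leaving relatively normal cells to be traced. Confirming deletion in those remaining would not expose the loss. I would expect this to understate shrinkage, so it matters most if I see no effect. ChAT identification has no comparable reason to depend on Brn3b.

I will go ahead with the starburst cells as a population the deletion should not directly affect, and I am confident in that choice. My one precaution concerns the test population: while still blind, I will tally all labelled ganglion cells and the fraction qualifying as M4 in each mouse, so that a marked shortfall in floxed retinas would stop me from reading normal size as no effect.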